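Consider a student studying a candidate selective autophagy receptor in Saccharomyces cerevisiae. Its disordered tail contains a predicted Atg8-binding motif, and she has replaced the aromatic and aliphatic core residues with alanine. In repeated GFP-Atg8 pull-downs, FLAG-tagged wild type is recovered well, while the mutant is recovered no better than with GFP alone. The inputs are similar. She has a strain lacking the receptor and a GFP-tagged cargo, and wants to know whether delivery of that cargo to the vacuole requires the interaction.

Put the existing double-alanine mutant into the strain lacking the receptor, and compare its rescue with that of wild type. This mutant is already suitable for the question.

More preparation is needed when a cell has several ATG8 proteins. In human cells, two alanines can remove LC3B binding while sparing other paralogs that keep the protein working. There, one also builds a short deletion of the core and its C-terminal flank, and tests both mutants against all six paralogs before calling either binding-deficient. Budding yeast, however, has a single Atg8. The student's pull-down has covered the whole family, and no untested paralog can compensate. A deletion would only add a risk of damaging something else in the tail.

The experiment proceeds in the usual way.

1. Express wild type and the mutant from the receptor's own promoter in the knockout strain carrying the tagged cargo. Include an empty vector to define the absence of rescue.

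2. Confirm that both proteins have similar abundance and still associate with the cargo, so that a defect can be assigned to Atg8 binding.

3. Induce the relevant form of autophagy and collect a time course from independent transformants. Include a strain lacking ATG1 to reveal any processing that does not require autophagy.

4. Blot for GFP. The vacuole degrades the cargo but leaves GFP relatively intact, so calculate delivery in each lane as free GFP divided by the sum of free GFP and full-length fusion.

5. Compare the time courses, and confirm vacuolar delivery by microscopy.

If wild type restores delivery and the mutant resembles the empty vector, the result supports a requirement for Atg8 binding through this motif. Partial rescue suggests that the interaction contributes. If both rescue equally, the interaction measured in the pull-down is probably dispensable under these conditions.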